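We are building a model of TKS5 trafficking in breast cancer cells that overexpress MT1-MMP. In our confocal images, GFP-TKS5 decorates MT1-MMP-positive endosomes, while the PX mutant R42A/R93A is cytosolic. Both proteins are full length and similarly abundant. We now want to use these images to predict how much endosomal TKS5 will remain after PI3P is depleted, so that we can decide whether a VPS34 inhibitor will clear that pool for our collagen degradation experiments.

A quick calculation would equate the double mutant with PI3P depletion and predict empty endosomes. Expect much of the TKS5 to stay.

To see why, consider what produces the signal. Define enrichment, after background subtraction, as E = (mean endosomal intensity / mean cytosolic intensity) − 1. It depends on lipid binding, L, and partner association, P. Writing 1 for intact and 0 for lost, the surviving fraction you need is:

f = E(L=0, P=1) / E(L=1, P=1)

R42A abolishes detectable phosphoinositide binding but largely preserves MT1-MMP association and recruitment. R93A largely preserves lipid binding but abolishes association and recruitment. Your double mutant therefore supplies E(0,0), which is the wrong numerator. The appropriate estimate is f ≈ E(R42A) / E(wild type). Obtain it as follows.

1. Make R42A and R93A separately.
2. Confirm their behaviour by lipid binding and MT1-MMP co-immunoprecipitation, with both full-length TKS5 and its isolated PX domain.
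3. Segment the endosomes and calculate E at matched TKS5 and MT1-MMP expression. Counting punctate cells would hide a partial drop.
4. Image wild type while adding 6 µM SAR405, which acts within 15 minutes. E(after) / E(before) gives an independent estimate of f. Invadopodial TKS5 uses another lipid and should persist.
5. Test the partner term by comparing full-length and tail-deleted MT1-MMP in cells lacking the endogenous protein, which would otherwise mask the tail requirement.

Put both inputs into the model if these tests agree. If f is high, the inhibitor will not clear the pool, and continued collagen degradation would not show that endosomal TKS5 is dispensable.

Measure f again before applying it to endogenous MT1-MMP levels, where evidence is thin and lipids may matter more. Lipid strips can also miss residual bilayer binding, so check R42A on liposomes if your two estimates differ. The term P need not represent direct contact.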